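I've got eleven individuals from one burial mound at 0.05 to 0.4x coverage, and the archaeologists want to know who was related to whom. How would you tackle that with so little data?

I'd run READv2 on pseudohaploid calls and check the results with KIN. At your coverage, first-degree relationships should be clear and second-degree ones mostly recoverable, while third-degree calls will be tentative and limited to the better pairs.

1. Remove duplicates, filter for mapping and base quality of about 30, and estimate contamination, which can hide relatedness. Trim about two bases from each end for half-UDG libraries, or use transversions only for untreated ones.
2. Draw one random allele per site with pileupCaller. Use the 1240k sites for capture data, or a larger panel of common SNPs for shotgun data to gain overlap.
3. Run READv2 and report the shared SNP count and uncertainty for all 55 pairs. Two 0.05x genomes share only about 3,000 of the 1240k sites before filtering, and roughly a fifth of that with transversions alone. Treat calls based on a few thousand sites or fewer cautiously.
4. Check the unrelated baseline. The default median assumes most pairs are unrelated, which may be wrong in a family mound, so add similarly processed individuals from the same population if possible.
5. Run KIN to help separate siblings from parent and child. BREADR is useful for showing uncertainty in thin pairs, while ngsRelate is a good alternative if you have suitable population allele frequencies.
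6. Build pedigrees using genetic sex, mitochondrial and Y haplogroups, age at death and dates. Haplogroups are better at excluding a maternal or paternal link than proving one.

If two samples look identical, check whether the bones could belong to one person before announcing twins. Tell the archaeologists that second degree could mean grandparent, aunt or uncle, or half-sibling, and that "unrelated" only means no close relationship was detected.

With spare money, sequence the weakest individuals in key pairs more deeply. For more distant relatives, imputation followed by ancIBD becomes workable at around 0.25x shotgun coverage or 1x on capture targets.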